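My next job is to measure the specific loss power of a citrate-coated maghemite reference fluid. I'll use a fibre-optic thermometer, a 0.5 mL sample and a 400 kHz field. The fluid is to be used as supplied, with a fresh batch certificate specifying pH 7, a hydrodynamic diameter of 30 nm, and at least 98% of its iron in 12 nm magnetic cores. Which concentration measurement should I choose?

The familiar worry is that the field will heat the thermometer itself, but an optical probe has no metal to carry eddy currents.

What makes me pause is using an element's overall concentration to quantify just one of its forms. This misleads when a substantial share sits in other forms, and citrate brings that to mind. Warm citric acid can convert about half a fluid's iron into complexes and debris that give next to no heat, halving the apparent performance.

For this batch, though, the share is already known. At most 2% of the iron lies outside the cores, and I'm applying no further treatment. With a magnetic fraction so close to one, total iron is adequate.

I'll run ordinary ICP on digested aliquots, convert to oxide by dividing by 0.70, and report the corrected watts per gram together with field amplitude and frequency.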